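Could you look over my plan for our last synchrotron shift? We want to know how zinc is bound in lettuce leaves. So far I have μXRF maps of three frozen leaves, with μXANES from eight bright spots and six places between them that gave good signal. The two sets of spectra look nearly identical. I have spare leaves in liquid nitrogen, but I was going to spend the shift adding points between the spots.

Spend the shift on bulk XANES of those spare leaves, kept frozen, and compare that with your bright spots. A microbeam gives clean spectra only where there is enough zinc, so your in-between points may be moderately enriched themselves. Their agreement with the spots cannot tell you about dilute tissue, which may hold most of the zinc on another ligand. More such points won't help.

Fit bulk and spot spectra with identical standards and energy calibration. A match supports generalizing, while a mismatch suggests a missed pool or preparation artifact. Base whole-leaf claims on the bulk.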